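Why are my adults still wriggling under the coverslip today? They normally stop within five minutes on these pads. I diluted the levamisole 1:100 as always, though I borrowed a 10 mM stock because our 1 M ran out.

Your levamisole is 100 times too dilute. A 1:100 dilution of your usual 1 M stock gives 10 mM, but the borrowed stock gives only 0.1 mM, too little to stop adults quickly.

1. Mount fresh worms in the borrowed 10 mM stock undiluted, provided it is in M9 or a similar buffer. If it is in water, mix it 1:1 with buffer, since 5 mM usually works well.
2. If you normally put levamisole in the pads too, remake them using equal volumes of stock and double-strength molten agarose.
3. Allow five to ten minutes before imaging.

If the stock is scarce, soak the worms in a small, covered drop until they stop, then mount them in that liquid. This lets the drug act before the pad dilutes it.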